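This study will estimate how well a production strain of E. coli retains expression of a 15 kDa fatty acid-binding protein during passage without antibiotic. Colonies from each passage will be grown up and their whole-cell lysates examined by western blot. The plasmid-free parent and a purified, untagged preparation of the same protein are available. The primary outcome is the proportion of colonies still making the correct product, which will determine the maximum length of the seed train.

Colonies will be scored against purified protein mixed into parent lysate, because lysate can retard small proteins and a buffer-only reference could understate retention. From the first blot onward, this mixture will be prepared before sample buffer is added, matching the test samples in growth conditions, cell equivalents and approximate signal. Pure protein and unspiked parent will run alongside it. A positive band must align with the mixture and be absent from unspiked parent. Retardation is unestablished for this protein, so repeated pure and spiked lanes will determine its extent and the scoring tolerance.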